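Ten thousand cells of a weakened Borrelia strain can colonise an immunodeficient mouse as heavily as normal bacteria do, while a thousand fall far behind. Loads probably level off at the higher dose. Generous exposure in a vulnerable host can thus disguise a major loss of potency.

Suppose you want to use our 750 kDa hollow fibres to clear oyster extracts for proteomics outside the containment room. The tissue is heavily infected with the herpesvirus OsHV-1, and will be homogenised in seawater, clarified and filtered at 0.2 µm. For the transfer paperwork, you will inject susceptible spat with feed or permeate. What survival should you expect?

Your test also pairs a large exposure with a vulnerable host, so much of the agent can disappear before the outcome improves. The spat stand in for the mice, and depleted permeate for the weakened strain. Survival will tend to understate removal, and you might think our module had ruptured.

Be prepared for similar losses in both groups. These fibres can pass about 5% of OsHV-1 despite their nominal pore size, and that probably still saturates mortality. Book the 500 kDa module instead, allowing for some likely loss of protein. Evidence for its clearance is limited, so we approve transfers on the infectivity of your own permeate. Supply qPCR doses per animal and survival alongside feed and seawater controls. Keep qPCR-positive material contained until that assay clears it, and refilter anything that infects.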